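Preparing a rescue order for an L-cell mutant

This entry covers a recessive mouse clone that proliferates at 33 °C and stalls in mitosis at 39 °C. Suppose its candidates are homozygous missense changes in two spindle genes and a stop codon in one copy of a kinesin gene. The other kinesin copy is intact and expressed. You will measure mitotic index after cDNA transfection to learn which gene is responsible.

1. Check whether the stop codon removes the gene's function from the cell. Truncations deserve testing when no working copy remains, because complete loss can produce temperature sensitivity, as it does for DIAPH3 in FM3A cells. Here the second kinesin copy is intact and expressed, so the gene has not been lost.

2. Set the kinesin variant aside. The phenotype is recessive, which means that a working copy would mask the causal mutation.

3. Order wild-type cDNAs for the two spindle genes once you have confirmed that their variants are absent from the parent. Homozygous changes fit this pattern of inheritance.

4. Transfect each construct in parallel with empty vector, and score mitotic index and growth at 33 °C and 39 °C. The cool cultures reveal effects of the construct itself, and the warm ones test rescue.

5. Verify expression, since a silent construct tells you nothing about its gene. Take forward the missense candidate whose wild-type cDNA restores division at 39 °C.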